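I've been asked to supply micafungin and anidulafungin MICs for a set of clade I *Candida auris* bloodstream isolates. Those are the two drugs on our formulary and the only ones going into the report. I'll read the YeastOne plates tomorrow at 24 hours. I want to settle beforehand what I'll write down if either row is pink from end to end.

The row I'd distrust is caspofungin, where clade I wild types often stay pink throughout and need reading at about half growth. But I'm reporting micafungin and anidulafungin. For those, judging growth misses more resistance than judging color, so I have no reason to change endpoints. Once the controls pass, I'll take the first purple or blue well and flag a possible *FKS1* mutant if either MIC is over 0.25 mg/L. A completely pink row goes down as greater than the top concentration, and I'll report it as resistant.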